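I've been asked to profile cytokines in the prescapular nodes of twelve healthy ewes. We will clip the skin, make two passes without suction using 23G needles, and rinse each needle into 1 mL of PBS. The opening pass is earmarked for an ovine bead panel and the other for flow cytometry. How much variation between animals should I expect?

What reaches the assay is a few microlitres in a millilitre of buffer. Whenever so little material is diluted so far, modest differences in pickup decide what clears the detection limit, and uneven sampling starts to resemble biology.

Here everything depends on what the opening needle collects. If it collects little, I'll see sparse, scattered profiles and overstate how much the ewes differ. In human neck nodes, the second pass gives richer and more consistent profiles, and blood carryover doesn't account for its signal. Perhaps the first puncture frees some fluid, but that is untested. The human evidence is slight, so for sheep I have only a suspicion.

I won't quote a variance before a pilot. I'll use a fresh needle for each pass, keep each first 1 mL ice-cold flush separate, spin at 400 g for five minutes, and freeze both supernatants at −80°C. Flow can have the cells. An identical needle filled with each ewe's blood gets the same treatment. If second passes show greater abundance, closer agreement between ewes and more cytokines absent from the blood control, the panel should get their first flush, red or not.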